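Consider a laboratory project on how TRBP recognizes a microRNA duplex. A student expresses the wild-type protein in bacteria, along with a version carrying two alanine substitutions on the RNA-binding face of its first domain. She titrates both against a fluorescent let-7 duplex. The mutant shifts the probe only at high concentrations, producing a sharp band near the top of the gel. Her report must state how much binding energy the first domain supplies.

A quick conversion of the Kd ratio would credit the domain with an energy that may include protein assembly. Weakened TRBP mutants can form larger complexes, apparently multimers, and a sharp band does not exclude them.

She should first compare subnanomolar to micromolar titrations side by side, using low and high wild-type concentrations as markers. Because charge and shape also influence migration, the essential test is gel filtration at three or more protein concentrations through the transition, with fractions immunoblotted for TRBP. Mass that climbs with concentration suggests multimerization. The duplex alone shows where unbound probe elutes, and protein alone tests whether assembly requires RNA. Light scattering can settle uncertain compositions.

Adding unlabeled duplex may expose extra subunits by producing a faster complex, although direct release of probe cannot distinguish a monomer from a stable oligomer.

Only matching stoichiometries justify calling RT ln[Kd(mutant)/Kd(wild type)] the domain's contribution. Failing that, she should give apparent constants with sizes and check her conclusion using a deletion confirmed to be monomeric.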